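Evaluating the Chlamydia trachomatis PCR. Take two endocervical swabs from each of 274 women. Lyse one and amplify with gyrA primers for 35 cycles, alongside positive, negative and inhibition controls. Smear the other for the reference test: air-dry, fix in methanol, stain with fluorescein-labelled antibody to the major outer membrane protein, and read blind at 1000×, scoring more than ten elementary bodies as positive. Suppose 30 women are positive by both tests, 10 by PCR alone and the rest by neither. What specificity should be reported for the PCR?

I start with the arithmetic. There are 244 women negative by the smear, of whom 234 are also negative by PCR, giving 95.9%. That is the true specificity only if the ten PCR-only women are uninfected, so I need to ask what a negative smear means.

Direct immunofluorescence needs a swab that has collected enough infected material, and this protocol requires more than ten visible elementary bodies. A woman with a light infection and five unmistakable bodies is scored negative. PCR can detect such an infection, even with a single-copy target like gyrA. Could the smear miss enough to matter? If all 40 PCR-positive women were infected, its sensitivity would be 75%, which is quite ordinary for this method. Its misses could therefore explain all ten discrepancies. The absence of any smear-only positives also fits PCR being the more sensitive test.

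I also have to consider real false positives from carryover or amplification of another organism's gyrA. Clean negative controls would argue against widespread contamination, although they cannot exclude sporadic events or cross-reaction. These could account for some of the ten, but I think missed infections are likelier to account for most.

I would therefore report 95.9% (234/244, 95% interval roughly 93 to 98%) only as negative agreement with immunofluorescence, and say that it probably understates the PCR's specificity. The true value may be near 99 to 100%, but these data cannot establish it. To estimate it, I would test the stored lysates with an independent amplification assay against another target, such as the cryptic plasmid or ompA, using a predefined composite reference. I would include concordant specimens too, since retesting only the discrepant ones favours the PCR.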